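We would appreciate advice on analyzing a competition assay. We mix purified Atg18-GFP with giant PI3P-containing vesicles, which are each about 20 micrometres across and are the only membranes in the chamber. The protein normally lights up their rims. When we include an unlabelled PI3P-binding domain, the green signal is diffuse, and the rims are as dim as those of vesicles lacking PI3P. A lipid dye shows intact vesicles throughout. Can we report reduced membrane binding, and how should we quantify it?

Yes, you can. Diffuse fluorescence is ambiguous inside cells, where protein may remain attached to many membranes too small to see. Your chamber contains only large, visible membranes, so you are already observing binding directly. Outline each rim using the lipid dye, measure its mean GFP intensity at fixed microscope settings, and subtract the local background. Subtract the corresponding value for vesicles lacking PI3P, then divide the result with competitor by the result without it. Repeat with independent vesicle preparations, and report the decrease as reduced Atg18 membrane binding.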